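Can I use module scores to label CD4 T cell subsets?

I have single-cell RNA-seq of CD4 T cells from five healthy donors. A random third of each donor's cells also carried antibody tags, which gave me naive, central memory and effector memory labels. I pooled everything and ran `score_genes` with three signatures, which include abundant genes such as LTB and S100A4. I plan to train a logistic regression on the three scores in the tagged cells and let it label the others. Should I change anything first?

Your existing scores are fine for this purpose.

The known difficulty with `score_genes` arises when related states are labeled by whichever raw score is highest. Abundant markers land in a very wide top expression bin, their controls match poorly, and each signature is shifted by its own amount. One signature can then win nearly everywhere. For that kind of labeling, Adjusted Neighborhood Scoring, with its expression-matched controls, should be the default.

Your labels, though, come from a model fitted to antibody-defined cells. It learns weights and intercepts, so a constant added to any score is simply absorbed. Nothing in your procedure requires the three scores to share a zero point, and you can carry on as planned.

1. Keep the scores from the single pooled run, so that tagged and untagged cells have the same control genes.
2. Build a pipeline that standardizes the three scores and fits a multinomial logistic regression with intercepts.
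3. Evaluate it on the tagged cells by ten-fold cross-validation. Report balanced accuracy, which is the fraction of each subset labeled correctly, averaged over the three subsets.
4. Look at the confusion matrix to see which subsets are mistaken for one another. If accuracy is poor, improve the signatures, because the model can only use the information they carry.
5. Refit on all the tagged cells and predict the untagged ones.
6. Save the class probabilities alongside the labels, since cells between central and effector memory may not fit either category cleanly.

Bear in mind that the scores depend on the cells that were scored together. If you add donors later, pool them with the present cells, recompute the scores and retrain the model before labeling anything new.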